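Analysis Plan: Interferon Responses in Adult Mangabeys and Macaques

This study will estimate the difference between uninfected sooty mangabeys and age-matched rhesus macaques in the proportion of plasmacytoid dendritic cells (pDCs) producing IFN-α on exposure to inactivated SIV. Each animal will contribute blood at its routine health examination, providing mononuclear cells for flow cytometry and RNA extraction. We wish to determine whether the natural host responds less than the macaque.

The primary endpoint will be the IFN-α-positive percentage of pDCs at 18 hours, in cultures given 10 µg/mL brefeldin A two hours after virus. Induction is already strong by then and wanes earlier in mangabeys. Allowing longer for the response to develop would let their cytokine escape and exaggerate the species difference.

We will define pDCs as live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells. Unstimulated and microvesicle controls should fall below 2%, and 10 µM CL097 will confirm responsiveness.

Samples will be processed immediately, with draw-to-stimulation intervals recorded and matched. Delay may markedly depress mangabey responses. As support for this is limited, spare aliquots will be tested after a deliberate hold.

Duration will be reported separately from magnitude, using IFN-α mRNA in unblocked cultures at 2, 4, 8 and 18 hours. Fold induction will equal stimulated expression divided by unstimulated expression, each normalized to a reference gene.

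Because the preferred timing rests on sparse evidence, a sensitivity analysis will compare 2-, 4- and 8-hour blocks within draws. Weak staining alongside strong early mRNA will prompt a review of timing before any claim of deficiency.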